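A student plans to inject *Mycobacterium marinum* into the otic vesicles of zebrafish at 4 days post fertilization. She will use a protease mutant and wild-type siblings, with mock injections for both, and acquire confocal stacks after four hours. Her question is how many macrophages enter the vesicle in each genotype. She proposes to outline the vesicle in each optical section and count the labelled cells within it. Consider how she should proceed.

**1. When does a count of this kind give a misleading answer?**

It misleads when it is taken as total recruitment while responding cells remain outside. In ears infected with this bacterium at four days, macrophages gather around the vesicle during the first five hours. Someone asking how many were attracted to the area would need to examine that tissue before setting a boundary.

**2. Does that require her to change her boundary?**

No, because her outcome is entry itself. A macrophage beside the vesicle has not entered and is correctly excluded. Adding a surrounding band would mix such cells with the ones she wants to measure.

**3. How should she analyse and describe the data?**

She should follow the wall through the stack, count each enclosed macrophage once, and compare each genotype with its own mocks. A lower mutant value would mean that fewer cells got inside, whatever the reason. She should go ahead with the interior count and report it as entry into the vesicle.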